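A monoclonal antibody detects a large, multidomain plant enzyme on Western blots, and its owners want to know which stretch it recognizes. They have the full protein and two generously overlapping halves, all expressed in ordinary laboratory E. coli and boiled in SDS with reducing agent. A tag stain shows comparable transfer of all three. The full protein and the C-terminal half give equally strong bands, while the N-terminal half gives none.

A band requires an epitope that is both present and displayed. With folded glycoprotein fragments, boundaries may change exposure or glycan processing, so a negative piece can contain a domain that binds alone.

These proteins, however, come from ordinary E. coli and are denatured. They carry no N-glycans, and unfolding exposes their sequences comparably. With transfer verified, signal therefore tracks the presence of a linear epitope. It follows that ordinary subdivision is sound. Set aside the N-terminal half, split the C-terminal half into overlapping pieces, and finish with overlapping peptides.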